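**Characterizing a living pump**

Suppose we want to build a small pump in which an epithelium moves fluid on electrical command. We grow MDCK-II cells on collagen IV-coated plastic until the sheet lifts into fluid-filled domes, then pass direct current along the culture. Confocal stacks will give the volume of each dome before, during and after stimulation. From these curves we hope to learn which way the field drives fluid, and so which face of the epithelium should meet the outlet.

Expect the domes to deflate while the surrounding monolayer migrates toward the cathode. This cannot locate the outlet, since outward transport, leakage and mechanical collapse all reduce volume. Where PI3K inhibition stalls migration, domes inflate instead. Measure that response as follows.

Remove any silicone stencils, which can absorb the inhibitor. Preincubate with 25 µM LY294002 for 60 minutes at 37 °C and perfuse at the same concentration. Avoid 50 µM, which reverses migration. Start with one hour of baseline, four hours at 7.5 V/cm and three hours of recovery, taking 1 µm slices of the domes and their surroundings every ten minutes.

Without looking at volume, select domes whose surroundings barely move. Compare them with domes given the drug but no field, and credit the field only with inflation beyond those controls.

The drug might itself alter transport, junctions or wall tension, so inflation does not reveal the direction of flow in untreated tissue. Record the result as a volume response under PI3K inhibition, and choose the outlet from a direct flow measurement on the prototype.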